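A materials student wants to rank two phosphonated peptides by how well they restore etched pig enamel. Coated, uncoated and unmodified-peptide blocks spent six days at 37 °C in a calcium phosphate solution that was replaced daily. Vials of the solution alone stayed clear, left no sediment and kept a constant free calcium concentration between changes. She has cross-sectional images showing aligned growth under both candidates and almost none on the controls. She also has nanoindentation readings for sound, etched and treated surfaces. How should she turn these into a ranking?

The calculation follows from where the mineral comes from. As rough bookkeeping, write:

Mineral gained = coating-directed growth + unaided surface growth + deposit from the liquid.

Comparing a coated block with a control reveals the first term, provided the others do not overwhelm it. In a strongly supersaturated buffer, spontaneous precipitation can probably make the last term dominate. Every block then carries disordered mineral, and the coatings need about six days in a slower medium, such as artificial saliva, before they can be judged.

Here, the solution alone stayed clear and lost no free calcium, so the last term is negligible. The nearly bare controls agree, and they show that the second term is small too. She can use the ordinary comparison on the data she has.

1. Confirm in the images that the aligned crystals are continuous with the underlying enamel. This ties any gain in hardness to regrowth.

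2. Average the indents within each block, using readings taken at the same settings. Call the sound hardness S, the etched hardness E and the treated hardness T.

3. Etching removed S − E, and treatment returned T − E. The fraction restored is therefore R = (T − E)/(S − E), which is zero for no repair and one for a return to sound hardness.

4. Calculate R for every block. Subtract the uncoated group's mean from each candidate's mean to estimate the coating's contribution. Compare with the unmodified peptide to see what phosphonation adds.

5. Estimate the difference between the candidates with a confidence interval, treating separate teeth as the independent replicates. Rank them if the interval excludes zero, and otherwise report that these data do not separate them.

The ranking applies to this solution and incubation time, and she has no need to repeat the run in another medium before reporting it.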